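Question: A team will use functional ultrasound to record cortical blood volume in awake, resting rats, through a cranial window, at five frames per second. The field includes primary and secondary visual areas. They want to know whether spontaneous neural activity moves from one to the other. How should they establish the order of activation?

Model answer: The event of interest is seen only through a slower consequence. If that consequence develops at different rates in different places, it can invent an order or reverse a real one.

Blood volume is such a consequence of firing, so the area with quicker vessels could wrongly be named the source.

Human resting BOLD lags most likely arise more from local hemodynamic response timing than from traveling blood. They can reappear with synchronous triggers and within network signals, so subtracting the global mean is insufficient. Reports conflict, and neither the size nor the direction can be assumed for rats.

The team should therefore drive both areas together with a wide-field stimulus, starting with 6 seconds on and 24 off. They should map lags against the activated region's mean and compare them with resting cross-correlation lags. If the maps agree, they should correct for the evoked delays and confirm any remaining sequence with electrodes.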